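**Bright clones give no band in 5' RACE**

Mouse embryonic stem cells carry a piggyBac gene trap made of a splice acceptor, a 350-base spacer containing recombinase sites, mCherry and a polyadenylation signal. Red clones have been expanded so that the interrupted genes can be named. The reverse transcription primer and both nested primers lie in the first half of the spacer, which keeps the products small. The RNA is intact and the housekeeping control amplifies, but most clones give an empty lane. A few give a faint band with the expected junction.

**Likely cause.** The mature message may lack your primer sites. A host exon can skip the intended acceptor and join a cryptic one just ahead of mCherry, so the spacer is discarded with the intron while the cells stay red. The faint bands do not rule this out, because spacer primers detect only transcripts that kept the spacer, however rare those are. A good predicted score for the intended acceptor does not rule it out either.

**Remedy.** The first step matters most.

1. Move all three antisense primers into the mCherry coding sequence, which any message producing red protein must contain. Counting from the start codon, try positions 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Avoid stretches shared with other fluorescent markers in the cells.
2. Make fresh cDNA and repeat the RACE.
3. Sequence the products, including those that look too small. Losing the spacer shortens a real product.
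4. Follow each sequence upstream from mCherry until it stops matching the vector. This is the candidate junction. Trim off all vector bases and map the remainder.
5. Check that the junction follows an AG in the vector and coincides with a splice donor in the mouse genome. The donor may belong to an unannotated untranslated exon tens of kilobases ahead of the coding region.
6. Confirm by genomic flanking PCR that the transposon lies downstream of that donor, with the trap in the gene's orientation.
7. Check whether independent clones use the same acceptor. If you have RNA sequencing data, compare spacer and mCherry coverage as supporting evidence.

**Limits.** Direct evidence for this bypass is narrow, and the primer positions are reasoned starting points. Your own junction sequences will show whether it happens in this vector. Spacer primers are acceptable once you have shown that the mature transcripts retain their sites.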